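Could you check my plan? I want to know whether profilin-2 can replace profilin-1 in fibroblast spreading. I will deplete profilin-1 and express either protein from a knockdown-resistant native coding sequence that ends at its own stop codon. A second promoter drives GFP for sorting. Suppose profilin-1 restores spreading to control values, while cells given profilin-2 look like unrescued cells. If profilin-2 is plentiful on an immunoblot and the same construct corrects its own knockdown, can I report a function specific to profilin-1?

Yes. A failed swap can mislead when a small actin-binding protein is fused to a larger fluorescent tag, because the fusion can rescue its own knockdown yet miss a substitution that the untagged protein makes. Your GFP is made separately, so you are already testing untagged profilin-2. You also have the other evidence the claim needs: adequate expression, self-rescue and successful rescue by profilin-1. Run the experiment as planned, and if it comes out that way, report that profilin-2 does not replace profilin-1 in spreading in these cells.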